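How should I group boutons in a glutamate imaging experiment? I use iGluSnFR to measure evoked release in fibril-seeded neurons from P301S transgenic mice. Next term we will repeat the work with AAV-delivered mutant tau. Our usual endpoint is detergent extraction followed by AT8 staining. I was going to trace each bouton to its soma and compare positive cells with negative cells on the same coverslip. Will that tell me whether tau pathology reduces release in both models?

Not reliably, because a blank soma after extraction may belong to an affected neuron. Seeded P301S transgenic cultures can carry widespread diffuse and punctate AT8 signal that extraction hides. Your contrast then shrinks to (1 − f) of its true size, where f is the fraction of controls that are equally impaired.

Run a separate pilot for each model. Fix seeded and unseeded tau-expressing cultures in 4% paraformaldehyde with no detergent, permeabilise, and label with AT8 and a neuronal marker. Check that enough negative neurons remain, cutting the seed dose or incubation if necessary. If they stay rare, unseeded cultures must be your reference, and cell autonomy will remain unresolved.

Next, measure release in four conditions: mutant-tau and wild-type, each seeded and unseeded. Image the subsequent stain with identical settings throughout, using one exposure for faint neurites and a lower one for inclusions.

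Where AT8 distinguishes the pilot cultures, leave recorded coverslips unextracted and confirm insoluble tau on extracted sisters. Derive limits for somatic intensity, neuritic intensity and puncta density from identically handled unseeded tau-expressing neurons. Try their 95th to 99th percentiles, though these are not validated. Without seeing the release data, sort cells into those with dense somatic inclusions, those with only early diffuse or punctate pathology, and those apparently unaffected. That last label requires baseline signal in the soma and all traceable processes, especially the axon you recorded.

Where AT8 is strong with or without seeds, as may happen with your AAV, omit those limits and the early class. Score inclusions blind using MC1, pFTAA or extraction.

Finally, compare classes within coverslips at several thresholds, adding a continuous AT8 analysis where the pilot worked. Above all, test whether negative neighbours release glutamate like unseeded tau-expressing neurons. A shortfall could mean unseen pathology or a network effect.

Results differ across labs, and the link between early pathology and dysfunction rests on limited, correlational network data, so verify it for release yourself.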